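A plant microscopist would naturally assume that a green ring around a chloroplast marks a green-tagged protein, since chlorophyll glows red. Yet chloroplasts can produce that ring unaided, and put the protein somewhere it isn't.

I also read about silk gels, whose crosslinking is followed by rising fluorescence. Tissue matrix in the mixture dims once peroxidase and peroxide are added, possibly through oxidation, so crosslinking reads low, and a peroxide-free control misses the loss. Both measurements credit the target with whatever its surroundings do optically.

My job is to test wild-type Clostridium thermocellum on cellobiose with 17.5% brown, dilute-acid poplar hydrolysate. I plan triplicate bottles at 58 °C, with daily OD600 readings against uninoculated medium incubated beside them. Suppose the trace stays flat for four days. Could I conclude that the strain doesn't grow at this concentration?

My reading also has two contributors, and if the unwanted one shrinks, it cancels gains in the other. Hydrolysate colour corresponds to the matrix's glow, and my cell-free bottle to the control in which the reaction never runs. Where the chloroplast invents a signal, I would risk erasing one.

C. thermocellum can in fact lighten this hydrolysate enough to read below the blank, so a flat trace could be modest growth offset by fading. Just after inoculation and each day afterwards, I'll read every mixed sample against water, centrifuge it, and promptly read its clear supernatant at the same dilution and path length. The difference is cell OD, and a rise beyond replicate noise counts as growth. If that stays flat, I'll check washed-pellet protein before writing "no growth within four days".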